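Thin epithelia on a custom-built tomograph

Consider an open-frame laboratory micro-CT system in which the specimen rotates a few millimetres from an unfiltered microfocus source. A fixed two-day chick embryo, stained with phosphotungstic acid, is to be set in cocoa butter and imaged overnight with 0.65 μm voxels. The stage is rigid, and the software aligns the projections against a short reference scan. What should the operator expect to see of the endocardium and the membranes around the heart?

The thinnest structures may be disappointing. In submicron scans of this preparation, an exposed tube can give softer edges, more membrane collapse and a fainter endocardium than a tube with a reflective covering. The probable cause is radiant heat from the source, which can move and deform moist tissue. A rigid stage holds only the container still, and alignment software moves only whole images. Neither restores a membrane that changes shape during acquisition.

The procedure is as follows.

1. Embed the embryo in cocoa butter inside a 4 mm straw. This provides a smooth, uniform background.
2. Cover the outside with three layers of aluminised Mylar, about 120 μm altogether.
3. Choose the exposure with the covering fitted. It acts as a thin X-ray filter, which could also account for part of the improvement.
4. Scan with reference-scan drift correction. On a Skyscan 1272 at 40–60 kV without an internal filter, the complete arrangement resolves the endocardium at 0.5–0.6 μm.
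5. Confirm the benefit on the instrument at hand. Scan one spare covered and then bare, and another bare and then covered, without altering the settings. Compare mainly sharpness and signal, because collapse may carry over between scans.

If the covered scan is better in both pairs, retain the Mylar. If the bare scans are equally good in both, omit it. A second scan that is always worse suggests cumulative damage, which could conceal a benefit.

The improvement is partial. Covered embryos still show shrinkage and collapsed heart lumens, possibly from the high osmolarity of the stain or from another preparation step, and no covering reopens a lumen that closed before scanning. Heart shape should therefore come from confocal images taken before micro-CT preparation. For the single-cell layers, begin with three layers of Mylar and drift correction together.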